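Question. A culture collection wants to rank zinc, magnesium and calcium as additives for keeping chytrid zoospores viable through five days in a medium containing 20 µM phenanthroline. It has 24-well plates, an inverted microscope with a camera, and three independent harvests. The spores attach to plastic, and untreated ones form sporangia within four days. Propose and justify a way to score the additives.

Model answer. Viability has to be inferred from some consequence, and the convenient one, growth, also requires conditions that permit development. Any score that depends on a further condition will miss true activity wherever that condition fails. In fission yeast, for example, a nuclease scored by killing seems inactive when it cuts near a dispensable chromosome end, because the cells acquire a new end and live.

Here a metal can keep spores alive while the chelator still prevents them from growing. Arrested and dead spores cover similarly little plastic, so a ranking made during exposure could put a useful additive level with a useless one. The score must therefore include a period of recovery.

Set up duplicate solvent, metal-only, chelator-only and combined wells for each harvest, supplying 100 µM ZnCl₂, 20 mM MgCl₂ or 20 mM CaCl₂ from the start. Image on day 5, replace the liquid in all wells with 1 mL of plain medium, and check that the spores are still attached. Image on day 9 with unchanged settings, confirming that new area consists of sporangia and not precipitate. Rank the metals by how far their combined wells exceed the chelator-only wells in day 9 coverage.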